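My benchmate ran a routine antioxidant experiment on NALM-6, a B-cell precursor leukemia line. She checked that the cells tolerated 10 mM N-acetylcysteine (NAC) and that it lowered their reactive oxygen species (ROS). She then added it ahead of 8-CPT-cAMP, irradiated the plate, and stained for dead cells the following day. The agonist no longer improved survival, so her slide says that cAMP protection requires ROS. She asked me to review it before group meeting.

NAC and 8-CPT-cAMP together can kill B-cell precursor leukemia cells without any irradiation, apparently regardless of scavenging. Neither of her checks would detect this, so the slide's claim is unsupported. She should compare vehicle, each compound and the pair in unirradiated cells at 24 hours. Clear excess death with the pair disqualifies the scavenger, and subtracting it will not help. She should repeat the experiment with a one-hour pretreatment in 100 μM ascorbate, checking that combination the same way. Dependence is supported only if a harmless pairing lowers both ROS and protection.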